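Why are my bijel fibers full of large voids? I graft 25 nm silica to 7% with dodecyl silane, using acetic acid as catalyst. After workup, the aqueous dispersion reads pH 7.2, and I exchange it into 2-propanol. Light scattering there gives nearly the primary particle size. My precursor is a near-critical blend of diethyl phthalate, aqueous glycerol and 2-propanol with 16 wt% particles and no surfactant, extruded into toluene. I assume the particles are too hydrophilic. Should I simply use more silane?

Yes, increase the grafting. A dodecyl coverage of 7% is low enough to explain macrovoids in this liquid system.

More silane would be the wrong first move if the particles had entered the alcohol from acidic water. That happens when acetic acid grafting is followed only by a few water washes, which leave the dispersion near pH 3 and produce coarse domains. Your dispersion read 7.2 just before the exchange, so it is already in the useful range of 7–8. Keep your workup as it is.

Aim for about 17%, with a batch on either side if you can spare the silica. The moles of silane equal the target fraction × silica mass × specific area × silanol density / Avogadro's number. With 140 m²/g and 4 silanols/nm², 17% comes to about 0.16 mmol per gram. Do not add a generous excess, because structures can turn coarse at around 20%.

Extrude with the same precursor composition, then take confocal images from center to edge to confirm that the macrovoids have gone.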